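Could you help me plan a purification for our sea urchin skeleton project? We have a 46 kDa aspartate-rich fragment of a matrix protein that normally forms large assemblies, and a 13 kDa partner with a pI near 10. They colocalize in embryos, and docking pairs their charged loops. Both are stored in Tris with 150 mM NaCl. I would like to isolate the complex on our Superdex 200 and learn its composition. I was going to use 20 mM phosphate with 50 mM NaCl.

Start with a tenth of that NaCl and drop the phosphate. Many weak contacts can cooperate in the matrix, but your fragment must hold on alone while the column dilutes it and removes free partner. Dissolved ions weaken that hold so strongly that 10 mM NaCl can be too much.

1. Prepare 20 mM HEPES, 5 mM NaCl, pH 7.2. Check any substitution using I = ½Σcz², where c and z are each ion's concentration and charge. The HEPES adds about 7 mM ionic strength, whereas your phosphate would add more than 40 mM.

2. Dialyze both proteins into this buffer and equilibrate the column with it. Undialyzed stock at only 3% of the sample volume would almost double the NaCl. If either protein aggregates without salt, this route is unsuitable.

3. Add the 13 kDa partner in twofold molar excess, leave the mixture on ice for five minutes, and inspect it for precipitation.

4. Run the mixture and each protein separately, then compare fractions by SDS-PAGE. Look for the small protein moving into the fragment's fractions. Its disappearance alone means nothing, because free basic protein may adsorb.

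5. Tolerate that adsorption, since adding salt to prevent it could cost you the complex. Recover the protein afterward with a high-salt wash and re-equilibrate thoroughly.

6. Repeat at 10, 20, 50 and 150 mM NaCl. The evidence for 5 mM is narrow, and this series will locate your own limit.

7. Check without resin, because low salt also favors nonspecific sticking. Begin native mass spectrometry near 5 mM ammonium acetate, as 20 mM may leave little complex, and read the composition from the masses.

8. Neutralize suspected interface charges and test for weaker binding by microscale thermophoresis in running buffer plus 0.05% Tween 20.

Whether this contact operates in the embryo, and whether assembly strengthens it there, will need separate experiments.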